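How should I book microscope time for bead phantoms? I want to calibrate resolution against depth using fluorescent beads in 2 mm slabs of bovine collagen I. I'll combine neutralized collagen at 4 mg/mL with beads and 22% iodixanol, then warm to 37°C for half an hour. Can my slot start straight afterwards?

Best answer: Your timing treats a major ingredient as a bystander, but abundance can turn minor interactions into large effects. Even a mild detergent, there to keep a membrane protein dissolved, can break one of its contacts with heme, possibly by parting subunits.

Your supposed bystander is iodixanol, which reversibly inhibits collagen fibril formation. Since 3% can prevent setting, expect to spend that slot watching beads wander in liquid.

Set the slabs without it for 30–60 minutes at 37°C, then soak them in isotonic 22% iodixanol, changing the bath two or three times. Equilibration takes an estimated four hours each time at 2 mm, so book the following day. Keep iodixanol in the imaging bath, and check beforehand that a soaked slab holds together that long, as this route is untested.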